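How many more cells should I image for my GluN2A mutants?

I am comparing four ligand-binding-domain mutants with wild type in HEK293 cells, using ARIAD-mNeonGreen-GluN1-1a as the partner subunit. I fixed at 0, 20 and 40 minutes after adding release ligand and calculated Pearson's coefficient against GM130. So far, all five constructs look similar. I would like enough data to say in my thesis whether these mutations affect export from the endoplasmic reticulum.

Golgi colocalization is the standard way to follow export, but it requires cargo to pile up there, and wild-type GluN1/GluN2A generally does not do so detectably. It still reaches the surface within the hour. Your similar coefficients could therefore hide a severe defect, and more cells are unlikely to expose it.

Repeat the experiment with 1 µM ligand for 60 minutes, plus untreated coverslips for every construct. Fix in 4% paraformaldehyde for seven minutes, skip permeabilization, label with anti-mNeonGreen and a far-red secondary, and fix again. Take background-subtracted far-red over native green for each whole cell, relative to released wild type. Aim for at least 50 cells per condition from independent transfections, and test log values with variant and ligand as factors. A moderate defect may cost about a third of the signal, and a severe one around nine tenths. Use antibody uptake if internalization might differ.

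The evidence is narrow and labs disagree, so check your system. GluN1/GluN3A should become Golgi-enriched between 0 and 30 minutes, while your wild type stays flat but gains surface staining.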